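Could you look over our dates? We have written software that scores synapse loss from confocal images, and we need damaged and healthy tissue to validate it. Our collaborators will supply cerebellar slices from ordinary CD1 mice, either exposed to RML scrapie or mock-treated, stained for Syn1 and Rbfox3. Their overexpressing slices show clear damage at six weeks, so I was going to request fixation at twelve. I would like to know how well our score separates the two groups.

Doubling the six-week endpoint is the usual choice, but it will probably give you two undamaged groups and make sound software look useless. Wild-type slices can keep roughly the live mouse's pace: prion load levels off around eleven weeks, while detectable synaptic and neuronal loss takes about twenty. Good cultures survive 24 weeks, so request days 140 and 168, each with age-matched mocks, and validate primarily on day 168. Evidence for this timing is limited, so first confirm by conventional stained-area measurement that your infected slices really have lost signal.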